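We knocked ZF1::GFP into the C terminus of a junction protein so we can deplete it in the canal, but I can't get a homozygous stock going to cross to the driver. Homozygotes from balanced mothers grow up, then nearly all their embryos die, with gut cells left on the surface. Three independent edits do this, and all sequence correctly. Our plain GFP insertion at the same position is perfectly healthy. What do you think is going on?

My best bet is that endogenous ZIF-1 is destroying your protein in the early embryo. ZF1 comes from PIE-1, and maternally supplied ZIF-1 normally clears proteins carrying it from somatic blastomeres, with no driver needed. Gut cells on the surface suggest failed gastrulation, which fits early loss of a junction protein. Your first homozygotes survive because their balanced mothers supply untagged protein, but their own embryos get only the degradable version.

The fix is to work in a zif-1 null background, usually zif-1(gk117), which is viable and fertile. Cross it into your balanced strain, make zif-1 homozygous first, and then pick knock-in homozygotes, since the mother's zif-1 genotype is what counts. Follow the deletion by PCR. It's on chromosome III, so check for linkage with your gene and balancer. If that makes the cross awkward, repeat the edit directly in the mutant. Put the canal driver into the same background too, or the cross will restore ZIF-1 and the lethality will return in the next generation.

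For a quick test, put homozygous L4s on zif-1 RNAi, injecting dsRNA if feeding is weak, and look for restored hatching. Also compare their untreated embryos with your plain GFP strain. I'd expect the ZF1 signal to fade from somatic cells from about the four-cell stage onward while persisting in the germline lineage. If the signal stays and embryos still die in the zif-1 null, then the less likely explanation is that ZF1 itself disrupts the protein, and I'd move the tag to the N terminus or an internal loop.

Your healthy GFP allele also gives you a good fallback. Expressing an anti-GFP nanobody fused to ZIF-1 in the canal should deplete it without needing the zif-1 mutation, though it will also target other accessible GFP fusions there. With either approach, use a red canal marker and confirm that junctional GFP disappears from the canal cell, bearing in mind that its neighbor can still contribute signal at their shared junction.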